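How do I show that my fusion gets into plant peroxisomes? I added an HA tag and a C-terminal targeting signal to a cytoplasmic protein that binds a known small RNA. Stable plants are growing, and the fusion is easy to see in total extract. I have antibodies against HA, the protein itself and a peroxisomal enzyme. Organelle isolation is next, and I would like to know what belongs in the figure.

Make the small RNA your main panel. HA fusions can deliver cargo efficiently yet give little or no band in purified peroxisomes, with either of your antibodies to the fusion. That band depends on how much protein persists after entry. The evidence for this is sparse and the mechanism unsettled, so include an untagged version to check your own case.

Isolate peroxisomes simultaneously from plants with and without the signal, using roughly 20 grams of fresh, unfrozen leaves each, and collect RNA and protein. Show, in biological replicates, that the RNA accumulates there only with the signal. Beside that, show that both total extracts contain it and that marker recovery is comparable. Check by immunoblot or mass spectrometry for other proteins that could have carried it.

Give the fusion a separate, more heavily loaded peroxisome blot than the marker. Find the load with a series, and put both amounts in the legend.

Signal-dependent cargo supports import even if that lane stays blank. If the RNA is missing too, import is unproven, and the C-terminus may be inaccessible.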